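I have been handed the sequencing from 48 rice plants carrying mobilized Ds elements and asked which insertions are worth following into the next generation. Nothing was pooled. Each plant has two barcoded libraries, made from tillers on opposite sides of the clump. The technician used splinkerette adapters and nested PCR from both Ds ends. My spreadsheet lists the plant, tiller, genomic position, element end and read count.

My first thought is to keep big counts with both flanks, but what would that select? Mostly it would select junctions that amplify well. Each flank gives a different product, and a modest handicap repeated every cycle can erase one end of a perfectly heritable insertion. That handicap should be similar in both libraries, so I can compare each insertion with itself. The two tillers give me the replication that rows and columns would give in a grid.

I will verify the Ds bases beyond the primer, give both ends one coordinate across the eight-base duplication, and sum them. I will multiply counts by the mean library total over each library's total, then set a low floor from stray reads in unrelated plants. Anything above it in both tillers stays, even with one flank or lopsided counts. Anything confined to one tiller is probably somatic, however abundant.

I don't know this protocol's end bias, so I will measure it among the matches and plot tiller against tiller. An early sector could span both tillers, so I still need progeny tests that include faint and one-ended calls.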